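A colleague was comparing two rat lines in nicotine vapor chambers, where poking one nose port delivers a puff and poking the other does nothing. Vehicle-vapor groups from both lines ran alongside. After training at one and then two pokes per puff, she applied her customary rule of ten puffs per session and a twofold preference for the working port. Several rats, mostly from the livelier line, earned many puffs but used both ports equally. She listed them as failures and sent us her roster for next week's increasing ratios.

The roster needs revising, because it could inflate the difference between lines. Cheap puffs let rats obtain ample nicotine without choosing between ports, just as cheap infusions do with levers.

Replace the ten-puff rule with the upper 95% confidence limit of each line's concurrent vehicle mean, calculated as mean + t × SD/√n. Keep every rat above it for the increasing ratios. Those that develop a twofold preference there, within a window set now, count as late acquirers even if their intake drops. Support for this is slim, so report acquisition both before and after adding them.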